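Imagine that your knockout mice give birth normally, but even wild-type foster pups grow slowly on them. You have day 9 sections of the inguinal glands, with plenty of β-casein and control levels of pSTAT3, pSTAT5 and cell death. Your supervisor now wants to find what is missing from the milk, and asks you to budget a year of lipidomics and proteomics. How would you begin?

Most of you would start milking mice. But that plan assumes the secretory tissue is intact, and you have looked at one pair out of five. The thoracic #3 glands can be well into involution while inguinal #4, in the same mother, has normal markers. You could spend a year studying composition when the pups simply get too little milk. Casein staining will not warn you, because it does not measure delivery.

So budget first for a small cohort. Note teat use and pup deaths, photograph every pair, and take both #3 and #4 from each knockout and control mother. Keep the positions apart. At each, compare genotypes for alveolar abundance and your full marker panel, counting each mother once.

If #3 has fewer alveoli, more pSTAT3, more dying cells and less pSTAT5, your project becomes explaining that regression, starting with whether the pups abandoned those teats. We do not know how common this pattern is, so you have to look. If both positions are normal, the milk analysis becomes a much better investment.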